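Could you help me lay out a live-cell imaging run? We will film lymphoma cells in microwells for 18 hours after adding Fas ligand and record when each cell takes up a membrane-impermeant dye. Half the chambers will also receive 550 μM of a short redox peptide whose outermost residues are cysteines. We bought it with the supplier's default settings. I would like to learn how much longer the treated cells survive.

Survival with such a peptide depends on its terminal chemistry, since the capped form can protect while the uncapped form can kill. Default synthesis leaves free ends, so expect your treated cells to fare worse.

Look for H- and -OH on the certificate, and if you find them, reorder with N-acetylation and C-amidation. Because this warning rests on sparse evidence, first film cells with peptide alone at 10 to 600 μM for the full 18 hours, matching medium and density. Use only doses preserving roughly 90% or more of untreated survival in your Fas ligand chambers.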